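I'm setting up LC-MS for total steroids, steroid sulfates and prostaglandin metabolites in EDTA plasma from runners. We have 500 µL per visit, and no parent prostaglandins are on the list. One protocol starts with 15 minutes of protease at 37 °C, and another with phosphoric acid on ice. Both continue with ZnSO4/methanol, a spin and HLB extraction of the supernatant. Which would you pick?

Most people would worry about the warmth, but you aren't measuring the labile parent prostaglandins, and panels like yours tolerate brief warming. I'd think harder about reporting totals after binning a pellet. Whatever associates with the solids goes down with them and looks as though it was never there. People blotting worm extracts meet this when a debris spin removes membrane-bound protein, so that a protein which has merely moved onto membranes seems depleted.

Your solids are plasma proteins, which carry much of the circulating steroid. Anything they retain lowers your signal, and scarce analytes could drop out of the panel altogether.

Take the protease route. Both treatments sound as if they should loosen binding, but proteinase K raises recovery, probably by releasing trapped compounds, while phosphoric acid can lower it. The evidence is narrow and doesn't condemn other acids. Add your internal standards, then 10 µL of 20 mg/mL proteinase K and 10 µL of 0.25 M CaCl2, and shake hard for those 15 minutes. Precipitate, spin cold, and bring the supernatant to about 25% methanol with water before it goes onto HLB.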